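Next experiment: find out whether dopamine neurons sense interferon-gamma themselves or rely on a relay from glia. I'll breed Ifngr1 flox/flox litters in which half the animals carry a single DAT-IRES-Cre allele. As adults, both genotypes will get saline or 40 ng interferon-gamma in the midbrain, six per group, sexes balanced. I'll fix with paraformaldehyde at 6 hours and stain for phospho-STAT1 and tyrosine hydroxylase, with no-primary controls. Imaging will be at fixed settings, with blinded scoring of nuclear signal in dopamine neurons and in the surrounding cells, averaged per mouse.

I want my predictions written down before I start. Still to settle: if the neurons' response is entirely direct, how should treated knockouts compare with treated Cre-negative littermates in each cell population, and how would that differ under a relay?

Only the knockouts carry DAT-IRES-Cre, and that knock-in can modestly lower dopamine transporter levels. To confuse this comparison, it would have to abolish STAT1 phosphorylation independently of receptor deletion. A small change in dopamine uptake offers no plausible route to that, and the saline groups cover baseline differences. Cre-negative littermates are a suitable comparison.

If the response is entirely direct, treated Cre-negative mice should show strong nuclear phospho-STAT1 in both populations. In treated knockouts, the signal in TH-positive neurons should fall to about the saline level, apart from occasional cells that escape recombination. Surrounding cells keep their receptor and should respond about equally in both genotypes, confirming that the cytokine was delivered.

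Under a pure relay, glia would still sense interferon-gamma and release their second signal, so treated knockouts should match treated littermates in both dopamine neurons and surrounding cells. A partial reduction across the neurons would suggest that both routes contribute.

The deciding comparison is the genotype-by-treatment interaction in TH-positive nuclei, with the mouse as the unit.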